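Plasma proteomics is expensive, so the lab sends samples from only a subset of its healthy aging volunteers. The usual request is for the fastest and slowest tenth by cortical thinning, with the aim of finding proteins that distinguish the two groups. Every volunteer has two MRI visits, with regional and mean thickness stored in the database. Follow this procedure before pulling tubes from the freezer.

1. Check mean thickness like any region. Averaging trims real slope variance and noise similarly, so its extremes are about as error-prone.
2. Using longitudinal processing, estimate S, the variance of adjusted yearly percentage slopes. Require four or more scans spanning over four years to limit noise.
3. Halve the variance of percentage differences between separate-day rescans to obtain E. Same-session pairs can hide error.
4. Calculate reliability, S/(S + 2E/d²), for visits d years apart. Use several cohorts, because rankings shift.
5. If reliability is low, await longer follow-up, or the groups will largely reflect chance.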